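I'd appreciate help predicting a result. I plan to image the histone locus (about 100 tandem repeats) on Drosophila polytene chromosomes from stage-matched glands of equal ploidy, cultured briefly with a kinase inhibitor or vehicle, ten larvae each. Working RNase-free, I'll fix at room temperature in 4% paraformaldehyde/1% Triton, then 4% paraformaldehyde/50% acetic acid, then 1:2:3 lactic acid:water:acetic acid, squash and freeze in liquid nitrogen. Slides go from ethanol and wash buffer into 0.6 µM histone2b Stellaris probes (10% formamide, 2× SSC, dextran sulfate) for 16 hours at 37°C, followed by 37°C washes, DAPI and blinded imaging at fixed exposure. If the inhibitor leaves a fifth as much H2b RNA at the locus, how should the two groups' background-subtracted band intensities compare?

Let's draw what sits in that band: nascent H2b transcripts, and beneath them about 100 gene copies on each of roughly a thousand chromatids. That gives us around 100,000 DNA copies whose sense strand matches the RNA. If the probes could reach them, we would get a floor of signal that the inhibitor cannot lower and that subtracting nearby background would miss.

So we look for a step that leaves the DNA single-stranded. There is no heating or alkali, and 37°C in 10% formamide and 2× SSC is tens of degrees below the melting temperature of chromosomal DNA. Short oligonucleotides invade intact duplex very poorly, even overnight. The acetic and lactic acids are the best candidates, since acid can disturb pairing and depurinate DNA. But this is room-temperature treatment of crosslinked chromatin, with the strands held in register, and ordinary acid squashes still need deliberate denaturation for DNA hybridization. With the usual few minutes of fixation, we should expose little DNA.

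How much would matter? If DNA supplied 5% of the vehicle signal, our ratio would move from 0.20 to 0.24. To reach 0.5, it would have to supply nearly 40%, which is unlikely for undenatured DNA beside accessible RNA at an active locus.

We might also wonder whether the brighter bands exhaust the probe, but 0.6 µM is a vast excess over the target, so binding should track the amount of RNA. Matched ploidy and identical processing keep the two groups on the same scale.

We should therefore expect the inhibitor bands to have about one fifth of the vehicle bands' background-subtracted integrated intensity, a drop of roughly 80%. Set the fixed exposure so that the brightest vehicle bands stay below detector saturation.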